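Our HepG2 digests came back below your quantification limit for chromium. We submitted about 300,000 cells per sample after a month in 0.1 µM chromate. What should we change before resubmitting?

Send more cells first, ideally 5 to 10 million per sample, and keep the final digest volume as small as the method allows. At 0.1 µM, too little material is the likeliest problem. For illustration, 1 fg of chromium per cell gives just 0.06 µg/L from 300,000 cells in 5 mL, but 5 µg/L from 10 million in 2 mL.

- Grow one nearly confluent T75 per sample. Wash three times with cold PBS and count before pelleting, or reserve an aliquot for protein, since HepG2 cells clump.
- Digest in about 100 µL of trace-metal nitric acid, heating until clear, then dilute to 2 or 3 mL. Confirm the final acid strength and volume with us.
- Use acid-washed plastic, avoid stainless steel and include three process blanks, because background chromium raises the quantification limit.
- Add fresh chromate at every feed, since reduction to chromium(III) in stored medium cuts uptake. Send some freshly dosed medium to verify the concentration.

Before repeating the month, submit one large pellet from any remaining exposed culture, an untreated pellet and a positive control given 1 µM for 24 hours. If even the positive control is low, check the stock and spike recovery. If only your low dose is unquantifiable, pool flasks or ask about a more sensitive ICP-MS method.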